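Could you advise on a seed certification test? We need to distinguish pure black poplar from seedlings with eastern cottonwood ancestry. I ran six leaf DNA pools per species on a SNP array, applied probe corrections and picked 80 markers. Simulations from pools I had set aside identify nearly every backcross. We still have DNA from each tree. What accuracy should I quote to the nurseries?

Rerun the simulation with the species moved closer together before quoting anything. Even corrected, set-aside pools can exaggerate Fst, possibly by missing rare alleles. Measure the excess by typing some trees both individually and pooled, against one comparison population. Replace 0 and 1 with 0.025 and 0.975. In both species, replace every frequency f with the first Beta(kf, k(1 − f)) draw closer to the other species. Begin at k = 200, reducing it until panel Fst loses at least that excess. This cautious heuristic has only simulation support, so verify accuracy on known crosses.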